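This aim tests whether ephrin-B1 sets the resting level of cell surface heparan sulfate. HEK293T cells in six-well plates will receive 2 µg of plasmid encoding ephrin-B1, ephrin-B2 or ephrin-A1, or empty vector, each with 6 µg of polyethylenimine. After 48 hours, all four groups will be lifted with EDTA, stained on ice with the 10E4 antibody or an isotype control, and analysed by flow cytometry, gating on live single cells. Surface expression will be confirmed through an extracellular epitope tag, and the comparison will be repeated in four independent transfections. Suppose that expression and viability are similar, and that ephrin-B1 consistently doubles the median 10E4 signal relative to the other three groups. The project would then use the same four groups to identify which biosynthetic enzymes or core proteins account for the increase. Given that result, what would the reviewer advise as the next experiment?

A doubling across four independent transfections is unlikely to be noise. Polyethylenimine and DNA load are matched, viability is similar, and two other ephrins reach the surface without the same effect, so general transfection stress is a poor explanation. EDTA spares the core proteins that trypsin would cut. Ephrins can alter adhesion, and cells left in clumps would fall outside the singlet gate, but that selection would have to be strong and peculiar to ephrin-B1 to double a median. The groups really do differ, then, but does any of them show the resting level? Matching the polyethylenimine cancels its effect only if it acts equally whichever protein is expressed. It is a polycation, and its DNA complexes enter cells by binding heparan sulfate proteoglycans and being internalised with them. The reagent could therefore be removing the very thing I am staining, in all four groups.

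Suppose untouched cells would read 100 and transfected controls read 40. If ephrin-B1 merely slowed that loss, its cells might read 80, giving a reproducible, selective doubling with no rise in the resting level. I cannot tell how much depletion remains at 48 hours, because no group escaped exposure.

As the reviewer, I would advise postponing the search and repeating the four groups with another delivery method, such as a lipid reagent, beside the polyethylenimine series and untreated cells. Cationic lipids can also engage proteoglycans, so the new empty vector group must be shown to match untreated cells. A rise above untreated cells with both reagents would justify the search. A return towards the untreated level with polyethylenimine alone would suggest protection from the reagent.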